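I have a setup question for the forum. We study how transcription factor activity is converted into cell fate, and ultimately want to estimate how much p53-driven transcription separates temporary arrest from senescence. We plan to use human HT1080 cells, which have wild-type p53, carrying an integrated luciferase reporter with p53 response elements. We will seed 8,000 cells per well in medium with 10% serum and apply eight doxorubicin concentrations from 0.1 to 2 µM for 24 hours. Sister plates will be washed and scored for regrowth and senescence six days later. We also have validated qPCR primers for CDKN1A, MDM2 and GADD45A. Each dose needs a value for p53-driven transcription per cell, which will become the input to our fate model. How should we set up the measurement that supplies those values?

My first thought is to read luciferase at 24 hours and divide by a control reporter or viability signal. But doxorubicin does more than activate p53. It intercalates and poisons topoisomerase II, so a day at 1 to 2 µM could suppress transcription and translation generally. Light could then fall because cells make luciferase poorly, giving an arresting dose and a senescence-inducing dose the same model input.

Could the drug's color be the bigger problem? I doubt it, since absorbance at these concentrations is slight and the medium can be washed off. Integration removes transfection variability, although it leaves me reading one artificial promoter through a protein that must be translated and degraded.

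Would a denominator rescue that? A constitutive Renilla promoter may itself respond to damage, and dividing by it could cancel a real loss of transcription that matters for fate. ATP and total protein track cell size, which increases during arrest. Bulk DNA fluorescence shifts with G2 accumulation and competition from doxorubicin. I need actual cell counts.

The qPCR primers bypass translation and report endogenous targets, including CDKN1A, which directly enforces arrest. However, validated primers don't make housekeeping transcripts stable under this treatment, so I need an external reference. Mature mRNA also reflects decay, and GADD45A in particular responds to stress without p53, so induction alone won't establish p53 dependence.

I would therefore supply the model with RT-qPCR values per counted cell. Seed and dose the wells exactly like the fate plates, wash at 24 hours, count attached cells by imaging, and add a fixed amount of foreign spike-in RNA at lysis. Express each target relative to the spike and cell count, keeping the three genes separate. My one added precaution is to run the same doses in p53-depleted cells to estimate the p53-dependent share.

I expect transcripts to rise and then possibly flatten or fall at the highest doses. I am fairly confident this is a sounder input than luciferase, though it measures accumulated output rather than transcription rate, and I can't predict where the two assays would diverge.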